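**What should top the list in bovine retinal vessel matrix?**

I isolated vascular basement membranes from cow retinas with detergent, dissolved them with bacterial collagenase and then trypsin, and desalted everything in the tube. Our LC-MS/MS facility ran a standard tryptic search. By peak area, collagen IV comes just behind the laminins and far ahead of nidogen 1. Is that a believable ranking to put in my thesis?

**Best answer**

Yes. You might expect little collagen IV because the search misses collagenase-cut helical fragments. However, you kept its collagenase-resistant NC1 domains, which probably supply intense tryptic peptides. Sum the collagen IV chain areas, divide by total matrix area without cellular proteins, and multiply by 100. In human retinal vessels, expect roughly an eighth to a fifth of the signal. That guide rests on limited evidence and may differ in cattle, so inspect your NC1 peptides and check that α1 is about twice α2. Report signal share, since true content could be higher.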